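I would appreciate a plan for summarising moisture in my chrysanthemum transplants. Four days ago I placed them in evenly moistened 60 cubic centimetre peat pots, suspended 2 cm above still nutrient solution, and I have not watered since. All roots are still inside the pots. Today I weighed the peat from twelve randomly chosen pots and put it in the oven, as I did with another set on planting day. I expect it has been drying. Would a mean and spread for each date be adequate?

A single mean can mislead once roots have reached the solution, because three or more clinging together can wick liquid over a 1–2 cm gap and hold some pots above 70% water by volume while others dry. Your roots are all still inside the pots, so nothing bridges the gap. Drying is the right expectation, and your proposed summary is appropriate.

Leave the samples in the oven until their weight stops changing. For each pot, subtract dry weight from fresh weight in grams, multiply by 100 and divide by 60. That gives water content as a percentage of pot volume.

Plot the individual values, and give the mean, standard deviation and number of pots for each date. Estimate the change as the difference between the two means, with a confidence interval for independent samples, since you dried different pots each time.

In your methods, state the gap, the absence of watering and that no roots had emerged by day four. You can then attribute a decline to ordinary evaporation and uptake by the plants.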